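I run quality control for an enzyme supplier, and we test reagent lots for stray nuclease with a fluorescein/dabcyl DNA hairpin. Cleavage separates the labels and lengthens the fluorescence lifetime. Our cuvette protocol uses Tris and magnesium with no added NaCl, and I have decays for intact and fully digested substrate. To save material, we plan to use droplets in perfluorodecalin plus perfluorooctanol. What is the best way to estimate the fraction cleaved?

Start by putting 150 mM NaCl in both the substrate and sample streams. With little salt, an intact hairpin can decay differently inside these droplets, even if it is indifferent to salt in a cuvette. Reusing your present buffer and standards could therefore mimic cleavage or conceal it.

Prepare new intact and fully digested controls in the saltier buffer. Measure each in a cuvette and at several points on the chip, and compare the separate lifetimes and their amplitudes. Where they differ, raise NaCl in both until they coincide. The suggested concentration has narrow support, from one hairpin formulation, so these controls have the final say.

Salt also inhibits some nucleases. Spike in a known amount of enzyme to confirm that you still meet your detection limit. If you must return to low salt, try a more effectively passivating surfactant and qualify the controls again.

Once they agree, scale each control's amplitudes to total one and hold both fixed. Fit each lot with (1−α)F_intact + αF_digested, convolved with the instrument response, and report α as the fraction cleaved.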